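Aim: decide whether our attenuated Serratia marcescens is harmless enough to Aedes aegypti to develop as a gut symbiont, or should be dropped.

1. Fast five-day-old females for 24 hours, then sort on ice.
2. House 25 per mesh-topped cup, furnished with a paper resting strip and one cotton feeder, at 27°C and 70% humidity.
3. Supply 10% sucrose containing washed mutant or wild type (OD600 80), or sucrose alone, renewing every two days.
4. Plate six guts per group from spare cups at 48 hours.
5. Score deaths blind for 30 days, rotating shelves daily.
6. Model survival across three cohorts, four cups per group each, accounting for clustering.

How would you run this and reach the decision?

The decision rests on extra deaths relative to sucrose alone, so let's trace what each group experiences. Fasting and chilling are shared, and shelf rotation spreads out incubator gradients. Washing removes spent medium and most previously secreted toxins. None of those steps is likely to condemn the mutant unfairly.

The feeders are less comparable. An OD600 of 80 means very roughly tens of billions of cells per millilitre, and Serratia ferments sucrose. Over two days at 27°C, that slurry could consume sugar, turn acidic and foul the cotton without needing to grow. It is also the only food and water available to already fasted mosquitoes. If they avoid it or get little nourishment from it, they may die of starvation or dehydration while the controls drink clean sucrose for a month. Renewal simply restarts the spoilage.

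Would the wild type account for this? It probably spoils its feeder too, so similarly poor survival in both groups could look like failed attenuation even if the mutant is harmless in the gut. Heat-killed cells would not settle it, because they do not ferment. Gut plating at 48 hours shows that bacteria were swallowed, but says little about adequate feeding.

We could add a clean second feeder, but mosquitoes might then avoid the bacteria altogether. A short exposure separates infection from diet better, provided the mutant stays in the gut. Otherwise, good survival could merely reflect clearance.

I would therefore make two changes. We offer the bacteria for about 24 hours, then give every group fresh sterile sucrose feeders, renewed identically. We also extend gut plating from spare cups to around days 10, 20 and 30. Persistent carriage with survival close to controls, while wild type kills, would support development, whereas continuing excess deaths on clean food would support dropping it. I am fairly confident the original design risks rejecting a usable strain, although the size of that effect is uncertain.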